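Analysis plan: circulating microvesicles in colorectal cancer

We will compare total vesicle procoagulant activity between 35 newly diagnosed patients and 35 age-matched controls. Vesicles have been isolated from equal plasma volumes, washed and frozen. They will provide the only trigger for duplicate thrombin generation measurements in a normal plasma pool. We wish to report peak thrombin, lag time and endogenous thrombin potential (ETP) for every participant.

Plasma treatment. Tissue factor pathway inhibitor (TFPI) will be blocked before every run. Thawed plasma, including that for calibrators, will receive inhibitory anti-human TFPI antibodies for 15 minutes at 37°C, initially at 100 µg/mL. Corn trypsin inhibitor and phospholipid will be omitted, but this alone would leave many control curves unfinished and imprecise. Such curves yield no ETP and overstate the peak, because the alpha-2-macroglobulin correction is missing. Excluding them would remove the low end of the distribution.

Pool preparation. To limit spontaneous thrombin generation, blood will be drawn into low-contact-activation citrate tubes (Sarstedt Monovette 0.106 M), discarding the first tube. It will be spun at 2,000 g for 15 minutes at room temperature, and the plasma pooled, respun and stored at −80°C.

Acceptance. Because supporting evidence is limited, especially for tube choice, we will titrate the antibody and require flat 90-minute blanks and complete control curves before proceeding.

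Outcomes. Peak will be primary, with duplicate coefficients of variation near 6% as our target. Results will not be interpreted as individual thrombosis risk.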